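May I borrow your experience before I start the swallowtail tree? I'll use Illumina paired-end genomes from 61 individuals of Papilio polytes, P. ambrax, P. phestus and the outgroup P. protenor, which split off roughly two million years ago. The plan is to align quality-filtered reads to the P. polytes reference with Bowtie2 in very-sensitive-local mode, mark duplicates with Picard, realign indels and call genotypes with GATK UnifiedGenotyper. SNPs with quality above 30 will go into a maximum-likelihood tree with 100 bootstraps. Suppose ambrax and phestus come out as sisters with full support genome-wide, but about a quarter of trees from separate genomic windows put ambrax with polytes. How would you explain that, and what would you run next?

I'll start with a stretch of DNA in the common ancestor. If the two ingroup splits came close together relative to population size, the ambrax and phestus copies often fail to coalesce in their shared branch, and either can then join polytes. Each discordant topology has an expected frequency of one third times exp(−T), with T the branch length in coalescent units. A quarter implies T of about 0.3, quite plausible for abundant, recently separated butterflies. Full genome-wide support is compatible with that, since millions of sites can make a modest majority decisive. The same stretch could also cross between species later, but ambrax–polytes gene flow would favour that particular discordant tree.

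Next the DNA becomes reads, and I wonder which get left behind at alignment. Divergent ones will, especially from protenor, even at good depth. However, these are close relatives, sensitive local alignment should retain ample shared sequence, and missing genotypes mainly cost resolution. As sisters, ambrax and phestus should also be about equally distant from the reference. Manufacturing a quarter of the trees would require widespread, lopsided miscalling, which I think unlikely. Finally, genotypes become window trees, where too few informative sites can give arbitrary resolutions, so I'd count well-supported windows with calls in all four species.

My leading explanation is incomplete lineage sorting around a true ambrax–phestus sister relationship. I'd next count all three rooted topologies, using Twisst to handle the multiple individuals. Sorting alone predicts roughly 50% ambrax–phestus, 25% ambrax–polytes and 25% phestus–polytes. I'd then run ABBA–BABA with phestus as P1, ambrax as P2, polytes as P3 and protenor as outgroup, using jointly called sites and a block jackknife. Balanced minority trees and D near zero would support sorting. A clear ambrax–polytes excess with positive D would indicate introgression as well, which I'd locate using windowed fd and unusually low sequence divergence.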